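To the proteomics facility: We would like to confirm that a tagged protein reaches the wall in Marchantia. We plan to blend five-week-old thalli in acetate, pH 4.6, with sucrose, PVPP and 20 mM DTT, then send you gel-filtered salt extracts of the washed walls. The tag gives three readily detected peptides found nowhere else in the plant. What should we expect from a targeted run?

Confusion with a native relative would be the usual concern, but your three unique peptides take care of that.

We are less comfortable with a search for exact masses in material that will be poorly protected during extraction. Broken tissue generates reactive products, and an additive meant to suppress them may do little outside its working pH range. Anything those products attach to can become harder to recover, or no longer have the mass being sought.

Your additive is DTT, which is almost entirely in its unreactive form at pH 4.6. Mature Marchantia gives dark brown to nearly black extracts with DTT as the sole reductant, probably helped along by phenolics retained in its walls and plentiful oxidizing enzymes. We would therefore expect a dark sample, and possibly a weak or missing signal. You could end up deciding that the protein never reaches the wall when it does.

Please add 10 mM TCEP, which remains effective in acid, to the buffer just before blending. Keep the 20 mM DTT and PVPP, include protease inhibitors, and restore the pH to 4.6. We can't make up for this at our end, and your gel filtration won't take out the dark products. The extract should then be light brown, and we'd like to see distinct SDS-PAGE bands before running it. Such extracts are suitable for proteomics, although any gain in detecting your particular protein is unmeasured.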